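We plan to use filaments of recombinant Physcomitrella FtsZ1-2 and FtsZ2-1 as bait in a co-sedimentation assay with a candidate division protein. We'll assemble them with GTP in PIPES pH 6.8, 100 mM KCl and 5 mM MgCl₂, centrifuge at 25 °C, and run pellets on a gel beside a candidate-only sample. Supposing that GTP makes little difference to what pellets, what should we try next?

The usual fear is that the candidate sediments by itself, and your candidate-only tube covers that. I would look instead at the buffer, which comes from general practice with this protein family. An individual member may be insoluble where its relatives behave well, and small adjustments around the standard recipe may then all fail for the same reason.

A centrifuge collects aggregates as readily as polymers. At pH 6.8, your bait would pellet with or without GTP. It might drag the candidate down and suggest binding, or offer so few filaments that you dismiss a real partner. The familiar ways of encouraging FtsZ assembly, lowering the pH and adding potassium, both precipitate these proteins.

So go up by about three pH units, preferably from the outset. Both moss isoforms aggregate around neutrality yet assemble with GTP at pH 10, an unexplained property that you couldn't infer from other FtsZs. Prepare fresh protein in 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Assemble at 7.5 µM in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, setting the pH with KOH since sodium is inhibitory. Your candidate may not fold or bind there, so repeat its control and treat a negative result cautiously. Before adding it, spin the bait with and without 5 mM GTP, and proceed only if pelleting depends on the nucleotide.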